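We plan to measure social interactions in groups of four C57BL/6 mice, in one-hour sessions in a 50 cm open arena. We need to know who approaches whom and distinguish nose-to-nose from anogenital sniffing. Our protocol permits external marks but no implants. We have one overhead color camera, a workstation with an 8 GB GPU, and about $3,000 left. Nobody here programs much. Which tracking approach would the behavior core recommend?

I'd use DeepLabCut, which is free, has a graphical interface and runs on your GPU. Give each mouse a distinct fur bleach pattern or colored tail tag, since trackers swap identical black mice during contact. Create a single-animal project with separate body parts for each mouse (mouse1_nose, mouse2_nose and so on). This predicts every point, whereas multi-animal mode drops points during contact, even with more labeling.

Record at 1080p and 30 frames per second, with diffuse light and a pale floor. Label nose, ears, neck, body center and tail base in about 600 frames, favoring close contacts. Correct identity swaps against the marks and check for misplaced points, since hidden ones are guessed. Then classify approaches and sniffing types in SimBA, also free and graphical. Validate against hand-scored pilot clips before recording the cohort, and spend your money on lighting and storage.

If proofreading takes too long, try training SLEAP's identity model on the marks. For only a few sessions, manual scoring in BORIS is quicker.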